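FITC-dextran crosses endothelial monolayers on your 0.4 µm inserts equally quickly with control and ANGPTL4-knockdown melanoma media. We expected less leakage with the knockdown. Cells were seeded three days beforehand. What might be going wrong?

My best bet is that the monolayers aren't tight yet, masking any difference. Compare a cell-free insert with monolayers in fresh medium, with and without thrombin (1 U/mL).

- If untreated monolayers leak almost like the blank, seed confluently on fibronectin, allow four to six days, and check VE-cadherin. Use 70 kDa dextran and sample at 15 to 60 minutes, since small tracers and late readings hide differences.
- If they're tight and respond to thrombin, both melanoma media may be causing maximal leak through residual ANGPTL4, VEGF or nutrient exhaustion. Titrate the control from 50% down to about 1% in endothelial medium, then compare both media at a dilution where control leak is just below its plateau. A difference there shows that ANGPTL4 contributes at that dose, so report the undiluted result too.
- If dilutions still match, confirm by ELISA that secreted ANGPTL4 fell.

If all that checks out, ANGPTL4 may not drive leakage here, and I'd try VEGF blockade next.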